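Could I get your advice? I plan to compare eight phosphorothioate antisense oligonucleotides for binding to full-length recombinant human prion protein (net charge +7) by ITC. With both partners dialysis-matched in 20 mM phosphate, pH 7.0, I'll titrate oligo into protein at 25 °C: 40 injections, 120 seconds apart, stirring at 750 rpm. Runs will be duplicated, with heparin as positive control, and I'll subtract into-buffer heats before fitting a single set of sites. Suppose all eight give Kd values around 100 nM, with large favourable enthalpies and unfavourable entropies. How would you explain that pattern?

The tempting explanation is that all eight bind one site through their shared backbone, with favourable contacts paying for the ordering of flexible partners. Before accepting that, consider what your subtraction removes. Oligo into buffer measures dilution heat, but anything that happens only when both partners are present stays in the signal and gets fitted as binding.

Here that is likely to include aggregation. You are mixing a positively charged protein, which has a disordered, basic N-terminus, with a sticky polyanion carrying perhaps 15 to 20 charges. ITC needs micromolar protein, and your buffer has an ionic strength of only about 40 mM. Early injections put oligo into excess protein, allowing each strand to bridge several molecules, and the mixture then passes through charge neutrality at roughly 0.4 oligo per protein. These are very favourable conditions for precipitation or coacervation, which could involve most of the protein and contribute much of the heat.

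That process can give a convincing sigmoid as free protein runs out. Similar backbones would give similar curves, and the error would not cancel between oligos, because it could hide real differences in affinity. Heparin offers no reassurance, since it can condense PrP in the same way. The entropy is also not independent evidence, because it is calculated from the fitted Kd and enthalpy.

My likeliest reading is sequence-independent, charge-driven association coupled to formation of large PrP–oligo aggregates. The 100 nM would be an apparent value, and I would not interpret the enthalpy and entropy as properties of a discrete complex. Check mixtures at several molar ratios for turbidity or by light scattering, then spin them and measure the protein left in solution. Repeat with 150 mM NaCl, where I would expect weaker apparent binding, and reverse the titration. Report a true Kd only where the complex stays soluble and the fit holds across concentrations.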